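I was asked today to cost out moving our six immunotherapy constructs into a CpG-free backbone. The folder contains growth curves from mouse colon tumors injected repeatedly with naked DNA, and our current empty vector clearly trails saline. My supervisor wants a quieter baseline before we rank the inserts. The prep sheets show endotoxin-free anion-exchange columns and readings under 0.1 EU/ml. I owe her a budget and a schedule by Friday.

Recloning only pays if the sequence is responsible, and I don't know that yet. Those readings can't exclude other bacterial immunostimulants coming off the column. I'll put half of one vector batch through three Triton X-114 phase separations, keeping the upper layer each time, and reprecipitate it. Then I'll compare tumor growth with both halves and saline, matching dose and supercoiling. The evidence for this is slim, so I want our own curves. If the delay mostly disappears, I'll budget for extracting everything. If it survives, CpG motifs deserve a look.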